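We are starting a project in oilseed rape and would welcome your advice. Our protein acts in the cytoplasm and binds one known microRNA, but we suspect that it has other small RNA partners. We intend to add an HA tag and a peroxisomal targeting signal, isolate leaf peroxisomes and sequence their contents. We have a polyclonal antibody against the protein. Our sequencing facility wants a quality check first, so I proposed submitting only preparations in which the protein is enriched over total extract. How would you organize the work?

Change the quality check to targeting-dependent arrival of your known microRNA. Requiring protein enrichment could exclude your good preparations. An HA-tagged carrier may be abundant in total extract and deliver efficiently while leaving little or no band in peroxisomes, because detection also requires it to survive and remain there. Your polyclonal antibody may not rescue the signal. The cause is unresolved, and the evidence comes from very few proteins in Arabidopsis, so test your own fusion as follows.

1. Build matched lines with and without the signal, leaving it exposed at the extreme C-terminus. Keep the tag small. Since you have an antibody, add an untagged targeted version to see whether tagging affects accumulation.
2. Isolate peroxisomes from the lines in parallel, using about 20 grams of fresh, never frozen, leaves per sample. Extract RNA and protein from each isolate.
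3. Run one blot for hydroxypyruvate reductase and another for your protein. Load more peroxisomal material on the second, setting the amount with a loading series, and record the difference.
4. Assay the known microRNA in biological replicates. It should appear in peroxisomes only when the signal is present. That comparison is valid only if the lines all contain it in total extract and yield comparable marker.
5. Sequence preparations that pass, together with their controls, even if the fusion is faint. If you find neither microRNA nor protein, treat import as unproven and examine whether the C-terminus is buried.
6. Compare the candidates with RNA immunoprecipitated from the identically tagged, untargeted line. Peroxisomes may yield additional partners, probably because cargo builds up and stays enclosed after release. Use immunoblots or mass spectrometry to check that other RNA-binding proteins did not bring them in.

You will recover only RNAs that survive inside peroxisomes, and read counts will measure neither binding affinity nor the fraction of protein imported.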